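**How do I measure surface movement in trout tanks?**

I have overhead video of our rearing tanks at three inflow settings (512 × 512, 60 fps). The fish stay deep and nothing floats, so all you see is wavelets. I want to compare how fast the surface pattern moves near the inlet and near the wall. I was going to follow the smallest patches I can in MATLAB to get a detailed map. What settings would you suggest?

**Accepted answer**

Go much bigger instead. Wavelets resemble each other and keep changing, so a small patch can latch onto the wrong one. Even the default KLT setup, with a 31-pixel window and three pyramid levels, can report leaps that never happened.

Create `vision.PointTracker` with `BlockSize` set to `[129 129]` and `NumPyramidLevels` set to `1`. The wide window matches many wavelets together, and the single level keeps the search close. Also set `MaxBidirectionalError` to `8`, since the quarter-pixel tolerance used for solid things can throw out most of your tracks.

Pick minimum-eigenvalue features on many frames, follow each for 32 frames forward and backward, and take successive position differences as velocities.

These values were tuned qualitatively on only a little footage. Try 31, 65 and 129 on one tank, watch the tracks over the video and count the survivors. Go smaller only if leaps stay just as rare.

Your map will be coarse, and the inlet and wall windows should not overlap. It will show how the pattern moves, which may differ from the current.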